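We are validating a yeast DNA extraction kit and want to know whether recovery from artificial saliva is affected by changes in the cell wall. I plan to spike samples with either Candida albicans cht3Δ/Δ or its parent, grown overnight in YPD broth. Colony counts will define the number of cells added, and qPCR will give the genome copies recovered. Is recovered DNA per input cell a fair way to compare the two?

Taken at face value, your result could credit the kit with better recovery from the mutant simply because you added more cells than you counted. In YPD broth at 30°C or 37°C, this strain forms attached clusters. Each contributes one colony but several cells' DNA, and sonication may not separate them.

Prepare both spikes on Winge agar (0.3% yeast extract, 0.2% glucose and 2% agar, w/v), where the mutant is expected to separate. Incubate at 30°C for 24 hours, restreak onto a fresh plate for 14 hours at 30°C, then collect directly into PBS and wash. Leave out any broth step, including liquid Winge.

Because the supporting evidence is slim, check a few hundred particles per strain, with broth-grown mutant as a clustered reference. Cell bodies divided by particles should be similar for both plate preparations, with singles and budding pairs predominating. Then count and spike. If clusters persist, establish the input by counting cell bodies under the microscope. State the medium and growth phase, since plate-grown walls may behave differently during extraction.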